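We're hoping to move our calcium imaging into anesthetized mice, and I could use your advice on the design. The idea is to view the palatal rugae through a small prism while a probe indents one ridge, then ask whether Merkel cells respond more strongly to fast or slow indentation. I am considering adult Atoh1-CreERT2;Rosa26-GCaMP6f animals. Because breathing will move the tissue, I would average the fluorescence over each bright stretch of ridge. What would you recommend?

Start with VGLUT3-Cre;Rosa26-GCaMP6f, and stabilize the preparation enough to resolve single cells. In adult hard palate and gingiva, your proposed cross puts most of its label outside Merkel cells. In peeled epithelium, those other cells often respond to compression. It is unproven whether that response carries over to rugae or living animals, but an average over a bright ridge could not tell you which cells were active.

Before any live recordings, stain whole mounts of the rugae for GFP and keratin 8, which marks mature Merkel cells. Calculate the percentage of labeled cells that contain keratin 8, and look for about 90%.

During imaging, correct for breathing motion and measure separate cell bodies, roughly 9–12 µm in diameter. VGLUT3-Cre also labels Merkel cell afferents, so keep your outlines off the nerve endings as far as you can. Remove cells whose fluorescence stays elevated without recovering.

If the staining passes, compare fast and slow indentation within each cell. If it falls short, restrict that comparison to cells you can relocate and confirm with keratin 8.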